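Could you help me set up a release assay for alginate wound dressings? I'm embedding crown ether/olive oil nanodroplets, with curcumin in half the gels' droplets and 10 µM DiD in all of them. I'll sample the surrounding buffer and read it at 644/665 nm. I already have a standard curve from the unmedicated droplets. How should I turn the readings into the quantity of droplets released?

Your existing curve will probably understate release of the medicated droplets. Curcumin weakens DiD's signal when they are packaged together, regardless of the wavelength gap, whereas the closely related DiR seems unaffected. That finding is narrowly based, so verify it before casting gels. With each dye, prepare emulsions differing only in curcumin, resuspend, and read twofold dilutions to 1:16 without changing gain. Subtract blanks and divide medicated by unmedicated readings. Use the dye whose ratio is indistinguishable from 1 across independent batches, probably DiR. If you keep DiD, give each formulation its own curve.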